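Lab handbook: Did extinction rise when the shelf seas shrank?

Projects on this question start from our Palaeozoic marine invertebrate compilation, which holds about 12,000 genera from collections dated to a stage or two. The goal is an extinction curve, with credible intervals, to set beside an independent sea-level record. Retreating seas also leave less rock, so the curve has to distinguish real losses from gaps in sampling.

A genus almost always outlived its last known fossil, and the estimated gap depends on the preservation rate. Wrong preservation rates can therefore misplace an extinction pulse relative to a sea-level fall.

A compilation this large needs PyRate's Gibbs sampler. Adding the customary Gamma heterogeneity among lineages (-mG) can then produce false convergence, with steady traces but very different preservation rates across replicates. The error's frequency, size and direction are unknown, so no later correction is possible.

1. Keep occurrences older and younger than the target interval, to limit edge effects.
2. Build ten age-randomised replicates. Give each collection one shared age, because its fossils were deposited together.
3. Select the preservation model with -PPmodeltest. Put any shifts at stage boundaries, or series boundaries for very long records. Set -pP 1.5 0 so that the data inform the prior's rate. This gamma prior is separate from -mG.
4. **Run Gibbs sampling with -mG off**, which should closely reproduce Metropolis-Hastings estimates. Begin with 10 million iterations, discard 10%, and extend until all effective sample sizes exceed 200.
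5. **Overlay the replicates' preservation rates bin by bin before pooling.** Pooling would pass off stuck chains as dating uncertainty. If rates differ widely, run independent chains on identical ages, where dating cannot explain a disagreement.
6. Check the computation by running both samplers on a manageable subset. Rates and times should follow the one-to-one line.
7. Extract each replicate's mean origination and extinction times with -ginput and analyse them in LiteRate, because Gibbs sampling coarsens diversification rates. Start with 200 million iterations, confirm convergence, and pool after burn-in. Only then compare extinction with sea level.
8. Declare that lineages were assumed to preserve equally well, since sampler agreement does not test this. If it could affect your conclusion, fit -mG under Metropolis-Hastings to smaller subsets.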